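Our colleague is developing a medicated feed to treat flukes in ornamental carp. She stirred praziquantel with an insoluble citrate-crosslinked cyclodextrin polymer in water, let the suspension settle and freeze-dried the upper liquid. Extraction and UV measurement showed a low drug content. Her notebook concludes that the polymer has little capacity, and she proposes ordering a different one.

The polymer has not yet had a fair test. Praziquantel is poorly soluble in water, so little was available to diffuse into the network, and any loaded particles that sank were left behind. Loading from ethanol and keeping the solid can raise drug content by about an order of magnitude, probably because plentiful dissolved drug outweighs weaker cavity binding.

She should first check that a pinch of polymer remains a filterable solid in absolute ethanol. If so, she should dissolve praziquantel at 10 mg/mL, add polymer at 5 mg/mL and stir for 48 hours at room temperature away from light. The filtered solid needs about three days of drying at 25 °C.

Because the benefit is not established across drugs, she should prepare water and 50% ethanol batches with identical recovery, comparing them as 100 × extracted drug mass / carrier mass. Surface crystals or a release burst like that of a physical mixture would suggest drug dried on the outside. Citrate networks can remain modest carriers even after improvement, so a carbonate network is worth including.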